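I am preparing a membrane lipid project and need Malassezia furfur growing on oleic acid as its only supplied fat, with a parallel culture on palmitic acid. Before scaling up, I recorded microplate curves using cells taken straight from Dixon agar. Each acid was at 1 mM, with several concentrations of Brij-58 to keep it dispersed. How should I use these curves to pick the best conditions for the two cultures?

Curves like yours arise from cells that enter the well with lipid from their previous medium. They may divide a little on that reserve, whichever acid you add. Once depleted, M. furfur does not grow on either acid in Brij-58, even at low detergent levels, although Saccharomyces synthase mutants can use this carrier. Your best curve might therefore just mark the greatest carry-over.

Change the carrier to Tergitol NP-40, taking care not to buy Nonidet P-40. Warm and filter 10 mM acid stocks in 10% Tergitol, and reheat the palmitic stock before use.

Harvest into water without Tween. Deplete the cells at about 5 million per ml in minimal medium containing neither fat nor detergent, shaking for three days at 33°C. Then dilute cells and stock tenfold each into 150 µl cultures. Follow OD600 hourly for 72 hours with the same temperature and shaking, subtract supplement-matched blanks, and check for aggregates by microscope.

Scale up when both acids give good growth and 1% Tergitol alone gives none. Since strain coverage is narrow, confirm the choice on your starved cells by testing each detergent with and without palmitic acid.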